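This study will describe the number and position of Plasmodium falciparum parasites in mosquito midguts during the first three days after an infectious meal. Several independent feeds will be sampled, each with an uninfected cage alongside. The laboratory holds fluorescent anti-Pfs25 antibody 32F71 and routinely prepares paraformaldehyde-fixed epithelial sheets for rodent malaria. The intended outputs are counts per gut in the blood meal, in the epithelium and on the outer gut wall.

Counts will enter the analysis only from preparations shown to detect known parasites. Our routine sheets do not yet qualify, because 32F71 apparently misses paraformaldehyde-fixed ookinetes, producing false zeros that uninfected controls cannot identify. Evidence for this is limited, so we will first stain portions of one infected batch with and without fixation.

Bloodmeal counts will come from air-dried homogenates, fixed in ice-cold acetone for two minutes and labelled with 32F71.

Invasion will be scored at 28–32 hours in complete, oriented series of 2 µm Giemsa-stained sections. Parasites will be traced between sections, counted once and classed as not yet entered, intraepithelial or oocyst. Any alternative sheet stain will require separate validation.

Early oocysts will be counted at 56–62 hours on intact, unfixed guts labelled in detergent-free PBS and imaged promptly within containment.

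We will report each compartment separately for each feed, alongside conventional day 10 counts. A cohort that is blank early but heavily infected later will be recorded as a detection failure. Lower late counts may reflect oocyst death.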